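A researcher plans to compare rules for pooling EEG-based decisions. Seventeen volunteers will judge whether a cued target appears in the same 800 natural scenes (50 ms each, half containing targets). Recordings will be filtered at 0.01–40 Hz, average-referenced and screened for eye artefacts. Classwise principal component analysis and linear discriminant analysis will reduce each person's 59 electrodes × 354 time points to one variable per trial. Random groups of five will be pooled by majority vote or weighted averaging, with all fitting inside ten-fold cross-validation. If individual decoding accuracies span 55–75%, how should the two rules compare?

I start with what each classifier supplies, which is a graded score of how target-like the scalp voltages look. Voting keeps only the sign, so a barely informative 55% participant counts as much as a confident 75% one. Weighted averaging retains both trial-by-trial strength and individual reliability.

Could the scores reflect something besides the decision? Residual eye movements, response preparation or image differences could contribute. That would limit the neural interpretation, but both rules receive the same inputs, so I wouldn't expect it to reverse their order. With no real signal, both would sit near 50%, because all fitting stays inside cross-validation, and 800 trials should be ample for five weights.

Everyone also sees the same scenes, so difficult images will produce correlated errors. Near-total correlation would erase the benefit of pooling, but much single-trial EEG noise is specific to each person, so I expect only a reduced gain.

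I therefore expect weighted averaging to beat majority voting by a few percentage points, with both exceeding the average individual. For five people spread evenly over 55–75%, a rough calculation assuming independent Gaussian scores gives 77% for voting and 84% for weighting. Shared errors will probably lower both figures.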